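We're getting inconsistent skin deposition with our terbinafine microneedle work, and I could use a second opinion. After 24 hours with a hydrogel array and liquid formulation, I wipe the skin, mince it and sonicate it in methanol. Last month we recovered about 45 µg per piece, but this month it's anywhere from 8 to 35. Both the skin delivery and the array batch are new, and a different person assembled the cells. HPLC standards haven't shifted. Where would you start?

I'd start with array seating during assembly. Mostly lower, widely scattered values suggest that some needles aren't getting in or staying in, though three simultaneous changes make that only a best bet.

1. Insertion or hold-down may differ between operators. Look for lifted or poorly swollen arrays in the low cells. Standardise the force, a 30 second press, the hold-down and the delay before dosing. Under liquid, a loose weight can let needles out before they swell, so if arrays are lifting, clamp a rigid open grid over them, on a thin spacer that allows swelling.
2. The new arrays may be damp, blunt or crosslinked differently. Compare tips, methylene blue dots and swelling with the old batch, then dry or replace them.
3. The new skin may be thicker, fattier or slacker. Match site and thickness, and report drug per area and per tissue mass.
4. Washing or extraction may vary. Terbinafine clings to keratin and fat, so re-extract the residues and spike blank skin. Wiping alone can leave surface drug, so use a fixed wash and two tape strips. Last month's 45 µg could have included residue.

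The quickest check is to have both people mount and dose three new arrays on the same skin, then inspect swelling and stain after an hour. If only one person's fail, it's technique. If both fail, check the hold-down, then try old arrays on that skin to separate batch from tissue. If all look good, run a full mass balance on donor, array, wipes, skin and receiver.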